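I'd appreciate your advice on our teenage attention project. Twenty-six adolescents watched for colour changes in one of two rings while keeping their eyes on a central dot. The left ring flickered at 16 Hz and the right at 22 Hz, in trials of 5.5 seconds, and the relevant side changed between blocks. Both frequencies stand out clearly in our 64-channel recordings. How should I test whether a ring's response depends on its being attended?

Most people would average the conditions, find each ring's strongest contralateral electrodes, and compare attention there. That avoids circularity, but it presumes that attention multiplies the response without altering its shape. The difference can instead appear over the hemisphere on the ring's own side, leaving you with a misleading null at the peak. Let the attention contrast cover the entire scalp.

Take the last five seconds of each trial, detrend, and extract the complex Fourier coefficients F at both tags. Calculate |mean(F)|² per channel and condition, then subtract unattended from attended for every adolescent and ring.

Submit those maps to a cluster-based permutation test, with neighbours that bridge the midline. Keep paired t-values with p < .05 and total the connected ones of matching sign. Repeat this 5,000 times with each person's complete map randomly multiplied by +1 or −1, storing the greatest absolute total. To allow for two rings, accept clusters whose magnitude exceeds the 97.5th percentile.

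Finally, display attended, unattended, and difference maps side by side. Ordinary contralateral gain remains possible and would give a difference resembling the response. A displaced difference might reflect broadening, though that explanation is untested.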